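When you screen Listeria monocytogenes isolates by clonal complex (CC) qPCR to trace a persistent clone, excluding negatives is unsafe, even if your reference isolate amplifies. Near-identical members of one CC9 clone can differ in whether they carry the assay's target, lmo1118, and those lacking it test negative. Weak positives also mislead: in simplex reactions, signals from the wrong CC can pass the published cutoff of Ct ≤ 25.

Exclude an isolate only by positively identifying it as something else. Testing sequentially is a workable way to limit how much sequencing this requires.

1. Set up duplicate 10 μL simplex reactions containing 1 μL DNA (5–15 ng/μL), 5 μL 2x master mix, and 0.3 μM of each primer and probe. Run 95°C for 2 min, then 40 cycles of 95°C for 3 s and 60°C for 30 s.
2. Accept only clear positives, using a local cutoff with Ct < 18 as a starting value. This stricter threshold largely prevents wrong-CC calls.
3. Test for CC9 first, then for the other CCs known at your site, carrying negative and intermediate results forward.
4. Check the remainder with prs/plcA species qPCR.
5. Sequence the genomes of isolates still unidentified, assign CCs by multilocus sequence typing (MLST), and assess relatedness by whole-genome MLST. This recovers marker-negative isolates, which can make up roughly a tenth to a third of an affected CC9 clone's isolates.

CCs are defined by seven housekeeping genes, so an isolate can lack an accessory gene such as lmo1118 and remain CC9. Deletion through the insertion sequence IS1542 is a possible explanation for its absence. The loss could occur in the facility or during laboratory culture, and sequencing identifies the isolate either way.

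If a qPCR-negative isolate from your site proves to be CC9, search its genome for lmo1118 with BLAST to tell a missing target from a failed reaction.

Variation within a clone is established for this marker in one persistent meat-plant clone. For other clones and CC markers, assume neither that the target is stable nor that it varies. The cutoff comes from modified simplex GenoListeria assays with PerfeCTa ToughMix low ROX in one laboratory, and is untested in multiplex format or with other DNA amounts.

By default, keep every CC9-negative isolate as a candidate until a clear positive result or its genome places it elsewhere.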